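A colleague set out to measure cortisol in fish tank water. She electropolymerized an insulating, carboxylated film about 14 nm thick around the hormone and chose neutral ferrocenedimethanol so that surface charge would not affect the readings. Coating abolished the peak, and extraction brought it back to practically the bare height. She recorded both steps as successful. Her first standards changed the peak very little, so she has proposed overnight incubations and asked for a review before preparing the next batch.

The return to practically the bare height is the warning. Binding lowers the current only if the emptied film still limits the probe's reaction. Extraction opens pores and can remove about half the thickness, so a film that once blocked ferrocenedimethanol may now barely hinder it. Longer incubation will not restore that barrier.

She should try fresh films with 10 mM ferricyanide in pH 7.4 phosphate buffer. The suppressed signal she wanted to avoid is useful, because it shows that the film controls the current. She should record bare, coated, extracted (I₀) and rebound (I) peaks, alongside films made without cortisol. I₀ should lie well above the coated value and clearly below bare. If ferricyanide also recovers fully, she should suspect damage and extract more gently.

The deciding quantity is S = (I₀ − I)/I₀, together with its margin over the control. Evidence for this probe ranking is narrow, so she should carry ferrocenedimethanol through the same stages to confirm the choice for her polymer.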